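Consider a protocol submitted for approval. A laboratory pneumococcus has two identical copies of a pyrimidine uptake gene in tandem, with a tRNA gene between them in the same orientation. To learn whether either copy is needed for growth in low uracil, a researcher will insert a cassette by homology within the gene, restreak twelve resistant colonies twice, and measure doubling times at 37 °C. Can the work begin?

The targets share a sequence but occupy different positions, and nothing in the protocol records which is altered. Under those conditions, a result from one target is easily credited to both. Here the second copy might receive extra transcription from the tRNA gene and do most of the work. If only the first is disrupted, twelve normal doubling times would wrongly clear the pair.

Identical copies can yield knockouts at sharply different rates, so the responsible copy may never be sampled. The cause is unknown, and high expression is not an established predictor of which will be missed.

The protocol therefore needs amending. Draw the colonies from independent transformations, verify that the duplication persists, and assign every insertion by PCR, pairing a primer beyond it with an external primer for the first copy or a junction primer for the second. If no second-copy mutant appears, compare reporters carrying no promoter, the native promoter, and the junction plus that promoter, checking that they grow similarly. A stronger junction signal would implicate that copy, pending its disruption.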